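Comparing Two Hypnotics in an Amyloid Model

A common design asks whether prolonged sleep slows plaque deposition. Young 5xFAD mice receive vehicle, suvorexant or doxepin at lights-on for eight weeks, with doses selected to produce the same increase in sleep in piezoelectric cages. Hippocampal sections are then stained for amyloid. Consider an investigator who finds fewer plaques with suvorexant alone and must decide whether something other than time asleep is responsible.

The decision rests on whether the groups truly slept equally, which piezo records cannot establish. The sensors recognize a motionless animal that breathes regularly, and sedated wakefulness can fit that description. Doxepin, a potent antihistamine, may therefore be credited with more false sleep than its comparator. A benefit caused by sleep would then appear unrelated to it. Because the error varies with treatment, it survives both vehicle subtraction and larger groups.

Verify the match before interpreting the histology.

1. Fit a subset of mice with EEG/EMG electrodes and record, preferably in the piezo cages, at the experimental doses and dosing time. Above all, include vehicle and every drug, since agreement in untreated mice does not establish accuracy under sedation. Crossovers require washout and a balanced order.
2. Tabulate wake, NREM and REM for each hour, then for each lighting phase. Added piezo sleep in the active phase suggests sedation, but similar daily curves are no substitute for EEG.
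3. Compute bias, defined as piezo sleep minus EEG sleep, for every treatment and phase. Apply the relation true gain = piezo gain − (drug bias − vehicle bias). An excess bias of half an hour, for example, would halve an apparent gain of one hour.
4. Obtain confidence intervals for the differences between the drugs in EEG total and NREM sleep. Accept the match only if they exclude differences that are substantial relative to the gain. A nonsignificant test is not enough. If the match fails, reset the doses by EEG.

An unverified comparison should be reported as a difference in plaques despite similar piezo estimates, with more true sleep, different architecture and sleep-independent actions all possible. A verified one supports the claim that duration alone is insufficient, although sleep depth may differ. Evidence for the doxepin bias covers few conditions, so its size must be measured for each model and dose.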